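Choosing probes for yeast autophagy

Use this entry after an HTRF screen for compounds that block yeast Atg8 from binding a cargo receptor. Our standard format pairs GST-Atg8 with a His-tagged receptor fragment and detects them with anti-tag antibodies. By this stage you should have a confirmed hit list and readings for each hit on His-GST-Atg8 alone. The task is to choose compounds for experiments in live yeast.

1. Retain hits that lower the His-GST-Atg8 signal for now. Real Atg8 ligands can act on this protein, so activity without the receptor does not establish an artefact.

2. Dilute His-GST-Atg8 to match the screening signal, and prepare His-GST at the same concentration with identical buffer and antibodies. This removes Atg8 while keeping GST dimerisation comparable.

3. Titrate each hit in the screening assay and both controls, so that potencies can be compared. Using the 665 nm/620 nm ratio, calculate percent inhibition as 100 × (vehicle − compound) / (vehicle − background). Examine donor counts, because optical interference distorts ratios.

4. Reject hits that inhibit His-GST at doses similar to the screen, because that effect needs no Atg8. Among the others, mark those inhibiting His-GST-Atg8 as possible binders, and also keep those flat in both controls.

5. Measure binding of the survivors to GST-free Atg8 by thermophoresis. Support for the control pattern is thin, and aggregated or denatured Atg8 could also produce it.

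6. Check the native complex by co-immunoprecipitation, normalised to bait, then assay cargo delivery in yeast, because binding does not guarantee cellular activity.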